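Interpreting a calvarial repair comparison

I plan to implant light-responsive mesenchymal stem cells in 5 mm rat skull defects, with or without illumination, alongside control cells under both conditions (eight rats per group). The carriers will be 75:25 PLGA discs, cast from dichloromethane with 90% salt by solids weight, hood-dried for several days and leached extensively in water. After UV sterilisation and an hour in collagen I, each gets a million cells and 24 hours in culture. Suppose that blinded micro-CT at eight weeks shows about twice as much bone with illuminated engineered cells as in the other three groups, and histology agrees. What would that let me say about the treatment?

Your four groups separate the possible explanations. Illuminated control cells test light alone, and unlit engineered cells test the modification without activation. Extra bone only where the two are combined points to the light-triggered response, and histology confirms that the micro-CT signal is bone.

Could the carrier harm the cells enough to distort this? Dichloromethane is very volatile, and days of drying followed by extensive leaching should leave little in such a porous disc. PLGA releases acid as it degrades, but the 75:25 polymer breaks down over months, and there is little of it in a thin, open scaffold. All four groups also share the same carrier, so any mild effect would not explain a doubling in just one.

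Provided the contrast holds statistically, ideally as a cell-type-by-light interaction, you can say that illuminating the engineered cells roughly doubled bone formation at eight weeks in this rat calvarial model, and that the benefit required both the engineered cells and the light.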